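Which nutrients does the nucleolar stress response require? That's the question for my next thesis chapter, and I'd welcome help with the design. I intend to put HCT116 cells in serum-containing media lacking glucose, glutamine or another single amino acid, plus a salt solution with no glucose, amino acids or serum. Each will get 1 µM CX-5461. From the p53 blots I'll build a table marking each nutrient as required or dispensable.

Each entry in your table will reflect two things: whether the dose works in that medium, and whether the cell can then raise p53. Without glutamine, 1 µM fails at the first stage. Pre-rRNA stays up and p53 stays flat, even though uL5 and uL18 are still produced. At 10 µM both respond, so your present design would make glutamine look indispensable for inducing p53.

After 16 hours in each medium, treat for 8 hours with vehicle, 1 µM or 10 µM, with AMG 232 as a positive control. Add RT-qPCR for the 5′ external transcribed spacer of pre-rRNA, and compare both readouts with the matching vehicle.

Where neither moves at 1 µM, score the medium from the 10 µM samples. In the salt solution, expect that dose to lower pre-rRNA without raising p53, and follow up by examining translation and the positive control.

Before labelling a recovered response nucleolar stress, confirm that uL5 or uL18 knockdown removes it. Then record the effective dose beside each nutrient, entering glutamine as changing the dose needed.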